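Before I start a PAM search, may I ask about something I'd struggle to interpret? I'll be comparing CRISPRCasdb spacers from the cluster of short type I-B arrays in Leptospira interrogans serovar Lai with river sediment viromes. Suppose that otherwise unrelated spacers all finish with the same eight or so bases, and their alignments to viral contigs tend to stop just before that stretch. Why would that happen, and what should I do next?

Those bases belong to the repeat. In this cluster, CRISPRCasdb reports a shortened repeat and counts the remainder as part of every spacer. A viral target need not contain that remainder, so a local alignment can stop where the real spacer stops.

The misassignment is established, but the reason the software makes it is not. Degenerate end repeats might shorten the consensus when an array has few copies, or the finder might apply one shortened repeat across neighboring arrays. Neither idea has been tested, and finding the block won't distinguish them. The repair is the same in both cases.

It matters because a filter demanding full-length matches can discard real targets. Also, if the block is on the PAM side, flanks measured from the annotated ends skip over the motif. Clipping by a local aligner may preserve both the hit and the PAM, so an uncorrected search does not always fail.

Here is what I would do.

1. Gather the distinct spacers from this repeat family and give them a common orientation. Don't treat matching annotations in adjacent arrays as confirmation, since all can be wrong together.

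2. Stack the spacers by each end in turn, and mark the terminal block that nearly all share. This is the decisive step, so read its length from the stack instead of assuming eight. A lone shared base doesn't justify a change.

3. Align the annotated repeat to a characterized relative on both strands, and see whether the block completes it. Rely on this wherever you have only one or two spacers to compare.

4. Reassign the block to the repeat beside each spacer. In each array, lengthen the one outermost repeat that receives no block by the same amount, using the flanking DNA.

I recommend this because it restores the full repeat, although corrected and uncorrected searches have yet to be compared for benefit. Then search your sediment viromes with the corrected spacers and read the flanks from their new boundaries.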